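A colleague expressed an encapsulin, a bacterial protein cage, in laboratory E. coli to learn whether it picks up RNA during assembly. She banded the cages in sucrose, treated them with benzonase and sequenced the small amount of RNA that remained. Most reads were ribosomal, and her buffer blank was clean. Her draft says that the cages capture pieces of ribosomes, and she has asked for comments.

The claim is premature. Cellular complexes can sediment beside cages and may protect RNA from benzonase, which a buffer blank cannot reveal. She should take equal numbers of empty-vector and expressing cells through the whole procedure, ideally three times, collecting the same gradient depth even where no band appears. For each transcript, she should divide counts per million in the cage fraction by those in the control. Eightfold enrichment with an adjusted p below 0.01 is a reasonable starting threshold for candidates. Unenriched rRNA should be reported as indistinguishable from background.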